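When a gene delivery vector barely works, it is tempting to blame a bad batch. But vectors wearing a coat protein called BaEV enter human cells through two receptors, one far better than the other. Measure their strength on ordinary cells, then use them on cells with only the poorer receptor, and a sound batch looks ruined.

The disappointment lies in the benchmark, which described different cells all along. Researchers studying DNA repair use benchmarks too.

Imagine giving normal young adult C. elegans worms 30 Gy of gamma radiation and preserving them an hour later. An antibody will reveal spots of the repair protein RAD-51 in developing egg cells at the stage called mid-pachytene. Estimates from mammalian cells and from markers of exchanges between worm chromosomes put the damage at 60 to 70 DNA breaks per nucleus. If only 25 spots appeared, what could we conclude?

The word "only" depends on an expectation formed in other systems, and expectations lean toward their origins. The break estimate resembles the vector's advertised strength, and the spots resemble successful deliveries. Blaming the antibody would be like discarding the good batch. Unlike the vector's case, though, this gap has no known explanation. Fewer breaks may form, or some may be repaired quickly or without RAD-51.

We could conclude neither that staining had failed nor that there were 25 breaks. These nuclei can normally gain about 0.7 spots per Gy, a third of the standard prediction. Including those naturally present, that means about 12 at 10 Gy and 25 at 30 Gy. Not every laboratory finds the same, so check by counting at 0, 10, 20, 30 and 45 Gy, and choose future doses from that curve. Where the spots' locations matter, stay at or below 30 Gy, because raising the dose to 60 Gy also changes where they lie along the chromosomes.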